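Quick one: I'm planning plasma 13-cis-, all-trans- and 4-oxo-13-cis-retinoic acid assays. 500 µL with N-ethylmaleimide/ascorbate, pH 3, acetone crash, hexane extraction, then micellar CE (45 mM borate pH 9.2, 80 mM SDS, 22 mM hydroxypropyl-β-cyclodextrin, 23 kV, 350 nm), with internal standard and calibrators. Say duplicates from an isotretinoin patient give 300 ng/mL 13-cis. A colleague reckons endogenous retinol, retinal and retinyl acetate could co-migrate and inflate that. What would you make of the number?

Your colleague is right that hexane will extract neutral retinoids, but the three candidates differ greatly in abundance. Retinal is present at only a few ng/mL at most, and retinyl acetate is essentially absent, since circulating esters are mainly long-chain ones such as palmitate. Even perfect co-migration of those two would barely move 300 ng/mL.

Retinol is the only one plentiful enough to matter, at roughly 300–700 ng/mL, and although its maximum is near 325 nm, it still absorbs appreciably at 350 nm. However, it would have to land almost exactly on the 13-cis peak. At pH 9.2 the retinoic acids are anions, with their own mobility and some repulsion from SDS micelles, whereas retinol is neutral and strongly micelle-bound. The cyclodextrin adds shape selectivity. A system that resolves the retinoic acid isomers from one another is unlikely to merge one with retinol. Any such overlap would also be obvious, because untreated plasma would show a large apparent 13-cis peak where only a few ng/mL belongs.

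I would take the result as about 300 ng/mL of 13-cis-retinoic acid, which is quite plausible on isotretinoin, provided it falls within your calibration range. One untreated plasma extract, run with and without added retinol, should settle your colleague's question. Interpret the level against dose and time since dosing, and expect the 4-oxo metabolite to exceed the parent at steady state.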